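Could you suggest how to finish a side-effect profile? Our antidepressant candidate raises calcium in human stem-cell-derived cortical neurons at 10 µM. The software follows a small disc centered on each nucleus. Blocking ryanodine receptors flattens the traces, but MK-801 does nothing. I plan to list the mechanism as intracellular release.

Hold that label, because those discs can miss considerable NMDA receptor influx, probably located in neurites. Run a concentration series with no blocker, MK-801, store blockade, and both. Analyze cell bodies, neurites, and the field's entire cellular area separately, so bright somata cannot swamp faint processes.

Neurite imaging is not a validated way to exclude entry, so also give ⁴⁵Ca with the drug for ten minutes, wash, lyse, and count. Subtract each condition's drug-free control. Extra uptake that MK-801 prevents implicates NMDA receptors, however convincing the somatic traces look.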